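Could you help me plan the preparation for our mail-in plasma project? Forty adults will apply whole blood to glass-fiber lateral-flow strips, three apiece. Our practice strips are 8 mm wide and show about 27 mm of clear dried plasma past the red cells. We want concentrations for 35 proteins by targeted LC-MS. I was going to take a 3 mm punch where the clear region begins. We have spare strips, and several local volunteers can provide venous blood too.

Change the punch before anything else. The first 5 mm past the red cells can deliver nearly twice the protein per area found farther out. This affects proteins broadly, so plasma with no sign of hemolysis can still read high.

1. Begin with three strips each from at least two volunteers. Slice them into consecutive 5 mm sections from the red-cell edge, and find where recovery per area flattens. Do this before normalizing, which would hide the trend.

2. Unless that profile suggests different limits, cut straight across at 5 and 20 mm, discard the near band, and extract the whole 15 mm piece. Merely including the near band would raise estimates by about a fifth. Expect recovery to drop by about a quarter along the retained piece, so hold its position fixed and make sure it lies entirely within the plasma.

3. Estimate volume as area × calibration factor. Your piece is 1.2 cm², which would hold about 9.4 µL at 7.8 µL/cm². That factor is device-specific, so establish yours against matched liquid plasma.

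4. For every strip, plot each protein's relative deviation from its replicate mean. If they move together, use normalized response = response × (mean total protein across strips / this strip's total protein). Modest corrections can roughly halve replicate scatter. Retain the raw results, since normalization removes true total-protein differences between participants.

5. Require a coefficient of variation under 20% for every target, and examine its strip-to-liquid ratio in several volunteers. Excellent overall correlation can coexist with twofold errors. Hemoglobin, carbonic anhydrase 1 and peroxiredoxin-2 tend to read high, while hydrophilic and nucleic-acid-binding proteins may be underrecovered.

This window supports consistency without guaranteeing accuracy. The evidence is limited and the gradient unexplained, so repeat step 1 for a different membrane or blood volume, unusual hematocrits, or shorter plasma zones.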